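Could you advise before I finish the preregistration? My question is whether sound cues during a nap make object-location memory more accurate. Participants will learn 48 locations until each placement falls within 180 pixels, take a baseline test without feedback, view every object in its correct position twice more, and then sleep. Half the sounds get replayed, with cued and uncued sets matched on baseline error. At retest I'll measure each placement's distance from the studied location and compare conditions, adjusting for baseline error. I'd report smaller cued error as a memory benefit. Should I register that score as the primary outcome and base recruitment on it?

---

Could cued objects end up closer to their targets without any memory benefit? They could if they were easier to begin with. But you match the sets on baseline error and adjust for it. The two later viewings add learning that the baseline misses, yet both sets get them. I expect that to add noise without favoring either condition.

Could a real benefit be hidden? A test without feedback can teach people their own wrong placements. A cue might then strengthen the wrong spot, and distance from the studied location would miss that strengthening. Does that apply here? Probably not much. Participants see every correct position twice after the test, so their latest experience before sleep is the location you score against.

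Might those viewings leave no room to improve? I doubt it. A criterion of 180 pixels allows plenty of imprecision, the measure is continuous, and there are 48 locations to retain across a nap.

What if cueing reduces guesses or swaps between objects without sharpening each memory? Mean error would still fall. Is that a problem? It would be for a claim about precision alone. You are asking about accuracy, and fewer large mistakes count as better accuracy.

So I am fairly confident the score fits your question. Yes, register baseline-adjusted distance from the studied location as the primary outcome, and base recruitment on the smallest within-person difference in that score you would care about.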